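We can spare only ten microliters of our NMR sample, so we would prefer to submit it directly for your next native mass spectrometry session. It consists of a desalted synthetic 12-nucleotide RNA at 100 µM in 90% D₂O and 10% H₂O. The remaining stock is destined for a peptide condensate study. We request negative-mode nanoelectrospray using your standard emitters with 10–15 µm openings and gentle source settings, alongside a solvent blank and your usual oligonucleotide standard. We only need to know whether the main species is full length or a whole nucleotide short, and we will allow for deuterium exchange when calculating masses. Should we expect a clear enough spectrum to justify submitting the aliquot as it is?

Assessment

A 12-nucleotide RNA weighs roughly 3.8 kDa, and losing one residue removes about 305 to 345 Da. At the likely charges of three to five, that separates the candidates by at least 60 m/z units, so something would have to smear or suppress the peaks badly to hide the answer.

Salt is my first concern, because desalted RNA still carries counterions. Eleven phosphates at 100 µM need about 1.1 mM of cations, and evaporating droplets concentrate whatever sodium is among them. Openings of 10–15 µm will give more adducts than submicron tips would. Yet each sodium replacing a proton adds only 22 Da. Even if all eight remaining phosphates on a triply charged ion carried one, the shift would be 176 Da, well short of a nucleotide. I would expect a recognizable ladder that can be followed back toward its lightest member.

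Deuterium could broaden that ladder, since exchange with moisture in the source will be partial. There are around fifty exchangeable hydrogens, so the entire possible shift is about 50 Da, with a much narrower spread around the average. Adding that to heavy sodium loading still leaves a truncated molecule lighter than bare full-length RNA, and exchange is already being allowed for.

Then there is the spray itself. Water has a high surface tension, which makes discharge more likely in negative mode, but aqueous nanospray of short oligonucleotides is routine. D₂O has nearly the same surface tension and is only about a quarter more viscous. Ten microliters supplies a nanomole, leaving ample signal and tuning time, while the standard will reveal any instrument trouble. The high concentration might produce some dimers, but their odd charge states and isotope spacing would identify them, and gentle settings make substantial backbone cleavage unlikely.

Yes, submit the aliquot as it is. I am confident that the spectrum will be clear enough to tell whether the main species is full length or one nucleotide short.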